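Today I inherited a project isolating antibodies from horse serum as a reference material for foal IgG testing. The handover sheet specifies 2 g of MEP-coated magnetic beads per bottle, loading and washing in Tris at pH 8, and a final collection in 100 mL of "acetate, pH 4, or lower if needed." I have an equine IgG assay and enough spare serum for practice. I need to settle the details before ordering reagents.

The missing molarity concerns me most. Each bottle works out to 20 mg/mL of beads, and at that density the familiar 50 mM column buffer could strand over 80% of what binds. Following the advice to go lower in pH may leave it there. With 0.5 M acetate, I would anticipate stranding only about a quarter.

My provisional recipe is therefore 0.42 M acetic acid with 0.08 M sodium acetate, brought to pH 4. I'll keep the full 100 mL, disperse the beads completely and give them ten minutes. Cutting that volume to a third could cost me half the bound antibody.

I can't assume horse IgG behaves like rabbit IgG, and the effect has not held up uniformly across labs. The spare serum will go toward a 0.05–1 M acetate series at the bottle's loading and bead density. For each tube, I'll divide assayed eluate IgG by the input left after subtracting unbound and wash IgG. Since stronger buffer sacrifices purity, I'll run a gel for albumin and specify the lowest molarity that delivers enough.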